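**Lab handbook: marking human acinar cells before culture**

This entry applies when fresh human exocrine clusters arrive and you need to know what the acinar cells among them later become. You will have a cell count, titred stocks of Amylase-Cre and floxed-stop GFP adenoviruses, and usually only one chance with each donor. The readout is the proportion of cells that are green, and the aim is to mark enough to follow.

1. **Transduce overnight at 4°C on isolation day**, using 100 infectious units of each virus per cell in serum-free medium. Cold preserves acinar identity during delivery, whereas at 37°C the amylase promoter driving Cre fades.
2. Do not shorten the exposure, because a few cold hours are unreliable.
3. Wash, add medium with 5% serum and culture at 37°C, because expression needs warmth.
4. Count after five warm days, expecting up to roughly 30% labelling. Supporting evidence is limited, so include a warm-transduced portion from the same donor.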